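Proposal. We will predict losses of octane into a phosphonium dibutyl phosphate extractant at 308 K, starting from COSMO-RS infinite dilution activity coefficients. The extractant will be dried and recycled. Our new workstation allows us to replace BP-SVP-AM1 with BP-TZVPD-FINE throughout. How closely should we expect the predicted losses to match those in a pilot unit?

Review. You are upgrading the front end of a calculation whose later steps remain approximate. Such upgrades can move a prediction a long way without improving it. In COSMO-RS the interaction model is probably the bottleneck, and an excessive coefficient would hide real octane losses.

I cannot promise a close match. In diethyl phosphate liquids, FINE can overestimate alkanes about tenfold, although it leads for alcohols, ketones and ethers. The cheap level you are retiring tends to be best for hydrocarbons, while still low, and BP-TZVP is lower yet. Evidence across laboratories is mixed, and your ions differ, so I only suspect the same here.

Keep BP-SVP-AM1 in the comparison. Measure several alkanes in your extractant, run all three levels, and choose the smallest root mean square logarithmic error for that family before quoting losses.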